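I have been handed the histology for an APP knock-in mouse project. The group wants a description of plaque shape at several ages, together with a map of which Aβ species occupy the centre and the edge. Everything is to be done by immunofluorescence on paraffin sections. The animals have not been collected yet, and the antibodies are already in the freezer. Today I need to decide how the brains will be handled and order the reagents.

Most people would reach for 4% paraformaldehyde and retrieve with formic acid. In these mice, though, that pairing can blur plaques and smear or hide Aβ38, which would distort both things I am meant to describe. Citrate autoclaving is no escape, since in NL-G-F tissue the haze persists and Aβ42 barely shows.

My main decision is therefore the fixative. I will use Bouin's, mixing fifteen parts saturated aqueous picric acid, five parts 37% formaldehyde and one part glacial acetic acid. I must never let the picric acid dry, because it becomes explosive.

Each brain goes straight from saline perfusion into fixative for a day, then through graded ethanol and xylene into wax. My dewaxed 6 µm sections get 98% formic acid for four minutes. I need N-terminal Aβ staining and an Aβ38/Aβ42 double label, as Aβ42 alone would conceal trouble.

This rests on qualitative observations in two lines, so I will keep a few opposite hemispheres in paraformaldehyde and image them identically. Tissue for RNA must be set aside before acidic fixation.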